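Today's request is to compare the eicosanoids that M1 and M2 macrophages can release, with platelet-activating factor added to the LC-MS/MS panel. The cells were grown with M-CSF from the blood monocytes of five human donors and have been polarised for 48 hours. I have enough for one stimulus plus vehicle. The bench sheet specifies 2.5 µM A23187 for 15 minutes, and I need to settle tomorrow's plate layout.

These profiles arise when a stimulus raises calcium, frees lipid precursors and lets enzymes convert them. In polarised mouse bone marrow macrophages, brief ionophore treatment can yield little, and I would choose 1% sterile-filtered Staphylococcus aureus-conditioned medium for 3 hours for COX and LOX coverage. That preference has thin, mixed support across labs. My cells are human, however, and ionophore is an established trigger for them, including for platelet-activating factor. I will follow the sheet, using calcium-containing buffer at 37 °C, and confirm induction against each donor's solvent control.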